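**Give mouse ES-derived brain endothelial-like cells a week to tighten**

Brain endothelial-like cells made from mouse embryonic stem (ES) cells with retinoic acid tighten over about a week on inserts. Transendothelial electrical resistance (TEER) is below half its final value three days after seeding and plateaus at roughly 400 Ω·cm² around day 7. Borrowing the 48-hour schedule of many human induced pluripotent stem cell (iPSC) models therefore catches an unfinished barrier and can make a good batch look like a failure.

The cause of the delay is unknown. One untested explanation is that cell junctions mature slowly, and another is that dividing, epithelial-like cells gradually close gaps. Either way, wait for the plateau.

Coat inserts with 80 µg/mL collagen IV and 20 µg/mL fibronectin. This recipe gives more than twice the resistance of 10 µg/mL laminin-511, though only slightly more than 10 µg/mL laminin-211. Seed 1 × 10⁶ cells/cm², which takes a third more cells than 7.5 × 10⁵ but gives higher TEER. Include 10 µM all-trans retinoic acid during endothelial differentiation and on the inserts, because without it TEER reaches only about 100 Ω·cm².

Change the medium daily and book transport assays for day 7 or 8 after seeding, within a working window of days 5–10. Use inserts reading at least 300 Ω·cm². This routine yields low fluorescein permeability, around 2 × 10⁻⁵ cm/min, although it has not been compared with 48-hour transport assays, less frequent feeding or other cutoffs.

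With a new line or protocol, read TEER daily through day 11 on at least three inserts, subtracting a coated cell-free blank. Measure fluorescein permeability on sister inserts on days 2 and 7. If TEER climbs past 300 Ω·cm² and leakage falls, assay on your own plateau. If it peaks above 300 by day 2 with little leakage, assay then. If it levels off below 300, check retinoic acid, coating and seeding instead of waiting longer. This check shows when to assay, but not why.

The slow rise is established for the ESC-D3 line under one protocol, with astrocyte-conditioned medium and 1.4 µM hydrocortisone below the inserts. The cells have a mixed endothelial–epithelial phenotype. Human iPSC-derived cells whose TEER peaks near 48 hours should still be assayed then. For these mouse cells, keep batches that read low early, plan for a week of feeding and assay once TEER levels off above 300 Ω·cm².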